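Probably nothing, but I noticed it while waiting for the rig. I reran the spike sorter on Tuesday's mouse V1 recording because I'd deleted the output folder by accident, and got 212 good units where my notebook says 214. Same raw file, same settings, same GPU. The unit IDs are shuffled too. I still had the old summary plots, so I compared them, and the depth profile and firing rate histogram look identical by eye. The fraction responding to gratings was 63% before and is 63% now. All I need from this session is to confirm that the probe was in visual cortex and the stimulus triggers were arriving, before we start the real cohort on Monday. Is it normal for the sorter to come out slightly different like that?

Yes, that's normal. Many sorters use random initialisation, and GPU arithmetic doesn't always run in the same order, so tiny numerical differences can change a merge or push a borderline unit across the "good" threshold. Two units out of 214 is under 1%, and the IDs are arbitrary labels that you should expect to change between runs.

Your comparison already covers what matters. The depth profile and firing rates match, and 63% of units responding to gratings is what you'd hope to see with the probe in visual cortex and the triggers arriving. There's no need to sort it again or track down the two units.

Note in your notebook that the rerun gave 212 and that any old unit IDs no longer apply. For the real cohort, back up each sorted folder with its settings and sorter version before curating, since manual labels belong to that particular run. You're fine to start on Monday.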